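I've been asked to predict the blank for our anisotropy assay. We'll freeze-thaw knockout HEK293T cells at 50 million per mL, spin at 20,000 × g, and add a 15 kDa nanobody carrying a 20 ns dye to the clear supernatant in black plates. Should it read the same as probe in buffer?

I'd be comparing samples that differ in more than the thing being scored. When something incidental feeds a score, whichever sample has more of it shifts. Replicate evolving populations look less alike, for instance, when fleeting mutations pad the gene lists being compared.

My score reports slow tumbling, and only the lysate contains DNA and RNA, which may slow the probe through viscosity or dye binding. So I expect a high blank, resembling target that isn't there.

Soluble nucleic acids survive that spin, however clear the liquid, so I'll suspect them before the optics. I'll lyse with 5 mM MgCl2, give half the lysate a Benzonase-type nuclease, and incubate both halves for 90 minutes at 37 °C before spinning. The digested half should read nearer buffer, and only digested blanks will set my detection limit.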